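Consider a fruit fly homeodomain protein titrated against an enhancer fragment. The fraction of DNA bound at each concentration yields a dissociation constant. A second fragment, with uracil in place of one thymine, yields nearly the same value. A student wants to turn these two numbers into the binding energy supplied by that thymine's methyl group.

A Kd reflects whichever arrangement the complex adopts. Hence RT ln[Kd(U)/Kd(T)] equals M minus A, where M is the methyl's native contribution and A is any energy recovered by rearranging. Zero implies only that M equals A.

Estimate M again using C:G and 5-methyl-C:G at that position, as RT ln[Kd(C)/Kd(5-methyl-C)]. Because compensation is sparsely documented, look for rearrangement by footprinting the T, U and methyl-C fragments with DNase I, free and saturated. Uracil changes seen only with protein undermine the first estimate. Methylcytosine rescue with normal cleavage supports recognition, without proving contact.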